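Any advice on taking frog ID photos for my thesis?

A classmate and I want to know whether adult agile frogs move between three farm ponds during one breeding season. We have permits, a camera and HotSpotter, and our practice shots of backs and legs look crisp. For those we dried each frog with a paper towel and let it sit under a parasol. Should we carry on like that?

Best answer: Drying a frog and shooting it seated is the usual choice, but it hides leg markings and leaves shadows from skin relief, even under your parasol. HotSpotter can confuse those shadows with pigment.

Instead, cover the frog briefly with clean, amphibian-safe water in a shallow, plain tray, which removes most shadowing and sheen. Your classmate should hold its ankles and guide the legs gently backwards, never twisted or fully straight, so the same markings show every time. Shoot from directly above through still water, keeping the parasol and using no flash.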